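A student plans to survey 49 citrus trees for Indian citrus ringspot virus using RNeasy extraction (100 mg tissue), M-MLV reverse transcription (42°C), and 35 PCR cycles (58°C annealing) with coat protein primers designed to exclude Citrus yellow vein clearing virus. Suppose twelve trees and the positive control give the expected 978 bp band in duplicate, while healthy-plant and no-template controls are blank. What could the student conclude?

The field samples differ from the controls in more than their ringspot status. They may carry other viruses, and they may vary in leaf age and inhibitor content. Blank healthy-plant and no-template reactions argue against host amplification and general contamination, but neither challenges the primers with a related virus.

The main candidate is Citrus yellow vein clearing virus, whose coat protein gene is essentially the same length, so band size would not expose cross-amplification. However, the two viruses differ at very roughly a quarter of their nucleotides, leaving ample scope for selective primers, and these primers were designed for that purpose. A false band would require both to extend on the wrong template at 58°C. Thirty-five cycles can reveal weak mispriming of an abundant template, but this is unlikely to explain twelve reproducible positives if the discriminating mismatches lie near the 3′ ends. An unrelated template that happens to give 978 bp and is absent from healthy citrus is less likely still.

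Extraction and amplification efficiency also need not cancel between samples. A good positive control does not show that every field extract supports reverse transcription of nearly a kilobase, and virus can be unevenly distributed within a tree. Column purification usually handles citrus leaves adequately, so widespread failure is unlikely, although a few low-titre infections could be missed. This affects only the negatives, whose RNA quality could be checked by amplifying a plant transcript.

The student could reasonably conclude that Indian citrus ringspot virus was detected in 12 of the 49 trees, about 24%. Sequencing a few products would provide the usual confirmation of identity. The other 37 should be reported as having no detectable virus. The result does not exclude co-infection, and it estimates wider prevalence only if the trees were sampled representatively.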